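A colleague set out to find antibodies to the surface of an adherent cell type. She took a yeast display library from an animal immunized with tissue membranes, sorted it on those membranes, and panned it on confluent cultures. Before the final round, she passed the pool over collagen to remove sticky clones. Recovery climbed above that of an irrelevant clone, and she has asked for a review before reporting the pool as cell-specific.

Calling this pool cell-specific could mislabel a population made up mostly of extracellular matrix binders. Tissue membranes can retain matrix, sorting on them keeps its binders, and cultured cells deposit more matrix for those clones to grip. They outperform an irrelevant clone just as true cell binders do. Her collagen step came after repeated amplification and lacked most matrix antigens.

She should return to the sorted pool and subtract on the target cells' own matrix in every round, beginning with the first.

1. About a week ahead, grow cells to 90% confluence, then add 500 kDa dextran sulfate for 4–6 days. Check tolerance, since protocols range from 5% to far less.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, without enzymes. Rinse thoroughly and verify that matrix remains.
3. Working at 4°C in PBS with 1% BSA, block this plate and a normally grown confluent plate for 30 minutes.
4. Add induced yeast to the matrix at 0.85 × 10⁶ per cm², covering pool diversity tenfold. Rock gently for two hours.
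5. Combine unbound yeast with two washes and move them immediately onto the live cells. Rock for two hours and wash three times.
6. Scrape into SD-CAA, plate dilutions, and regrow the remainder. Scrape and plate the matrix-bound yeast solely for counting.
7. Calculate (recovered from cells / applied to cells) ÷ (recovered from matrix / applied to matrix). A value below one means matrix binding dominates. Repeat until it is well above one and cell recovery clearly beats the irrelevant clone.
8. Test single clones on both substrates, then as soluble proteins on live cells and tissue sections. Sections alone can mislead because basement membrane lies against cells.

Support comes from one lamprey receptor library, and the benefit of subtraction was not separated from that of positive selection. A parallel arm without subtraction would show its value here. She can omit it if matrix binding is already at background.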